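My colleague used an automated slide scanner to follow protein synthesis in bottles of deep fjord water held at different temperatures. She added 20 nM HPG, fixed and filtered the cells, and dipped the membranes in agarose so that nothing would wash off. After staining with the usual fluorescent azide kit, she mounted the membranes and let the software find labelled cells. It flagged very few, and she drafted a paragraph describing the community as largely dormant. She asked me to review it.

Dormancy does not follow from this preparation. A scanner needs contrast just as a human observer does, and three of her choices reduce it. Agarose present during clicking approximately doubles background. Conventional azide leaves about half the otherwise detectable cells unseen. The membrane adds a glow around three times that of glass. Lowering the software threshold would simply admit false positives.

She should return to uncoated filter pieces and react them in 300 µl of fresh copper mixture with 5–10 µM fluorescent picolyl azide, protected from light, for 30 minutes at room temperature. After three washes in ultrapure water and drying, she can embed if hybridisation is planned. She should then dry the pieces face down on 3% gelatine-coated slides, remove the membranes and scan the transferred cells.

Automatic exposure should be replaced by one long, unsaturated setting. Positives must overlap DAPI, and fewer than 2% of killed-control cells should qualify. The benefit on her scanner is untested, so she should compare backgrounds and confirm cell recovery on a few pieces before rerunning everything.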